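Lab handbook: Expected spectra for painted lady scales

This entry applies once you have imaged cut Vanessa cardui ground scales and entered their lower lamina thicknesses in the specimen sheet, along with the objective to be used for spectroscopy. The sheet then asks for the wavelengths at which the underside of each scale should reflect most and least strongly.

Laminae typically reflect as though 20–25 nm thicker than their sections, which neither tilt nor metal coating explains.

1. Calculate peaks as 2nd·cosθ/(m + ½) and troughs as 2nd·cosθ/m to get a baseline. Use n = 1.56, thickness d and integer m, averaging over the objective's internal angles θ.
2. **Add 40–80 nm before entering the values**, because the baseline runs too blue.
3. Refit that offset using paired sections and spectra of several thicknesses, and test it on reserved specimens, because findings differ between labs.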